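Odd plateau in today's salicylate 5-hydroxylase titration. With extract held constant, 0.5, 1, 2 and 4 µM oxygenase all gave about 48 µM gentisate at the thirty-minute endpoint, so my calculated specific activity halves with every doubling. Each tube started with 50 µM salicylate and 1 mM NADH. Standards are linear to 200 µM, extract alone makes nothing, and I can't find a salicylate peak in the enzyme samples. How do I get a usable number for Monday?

You're running out of substrate. Making 48 µM gentisate from 50 µM salicylate is essentially complete conversion, so you're dividing the same amount of product by more and more enzyme. Today's data give only a lower limit of about 3 turnovers per minute, from the 0.5 µM tube.

Run a pilot with 20, 100 and 500 nM oxygenase, 200 µM salicylate and the same NADH and extract. Quench aliquots at 0, 1, 2, 5 and 10 minutes, and find a range where gentisate rises linearly and stays below about 20 µM. Shake the tubes open, since air-saturated buffer holds only about 250 µM oxygen.

Then run triplicate time courses at two enzyme concentrations in that range. If doubling the enzyme doubles the slope, you have your number: µM per minute divided by oxygenase in mg/L gives µmol/min/mg. Check 100 and 400 µM salicylate too, to see whether you're saturated or inhibited.

If the slope rises less than proportionally, the extract is probably limiting, assuming it supplies the reductase and ferredoxin. Add more or lower the oxygenase, and report the extract concentration with your result.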